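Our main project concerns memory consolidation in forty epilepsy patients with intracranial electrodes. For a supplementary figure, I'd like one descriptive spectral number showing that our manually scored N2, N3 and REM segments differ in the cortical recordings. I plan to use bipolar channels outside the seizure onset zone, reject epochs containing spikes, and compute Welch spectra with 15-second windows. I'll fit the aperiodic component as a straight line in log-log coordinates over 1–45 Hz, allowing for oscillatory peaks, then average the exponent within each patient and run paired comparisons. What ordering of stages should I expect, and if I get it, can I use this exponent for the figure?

My fit spans about 1.65 decades, so a tenfold change in power at the bottom relative to the top tilts it by roughly 0.6. Low-frequency power can easily differ that much between N3 and REM, with N2 in between. I therefore expect the largest exponent in N3, then N2, then REM. I recall REM coming out steepest in fits around 30–45 Hz, but that is only a small part of my range.

Could noise obscure this? Fifteen-second windows give about 0.07 Hz resolution, and ten minutes of a stage supplies forty without overlap. Averaging over channels should leave estimation error well below a difference of several tenths. Electrode placement is constant within each patient, so pairing largely removes it. Epileptic activity varies with stage and could steepen the spectrum, but after excluding the onset zone and spike epochs, I doubt the remainder could rival sleep slow waves.

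The larger effect is curvature. Intracranial spectra often have a knee within this band, and moving it can change a straight-line slope by tenths even when the high-frequency decay stays fixed. Slow-wave power at the lower edge will also partly escape the peak model. Both could account for much of my result, which would matter if I were inferring excitation–inhibition balance or a purely aperiodic change. But I only want to show that the spectra differ between stages, and a shifted knee or stronger slow waves are real differences of that kind. Likewise, slow waves help define N3, so this cannot independently validate the scoring, but it can describe the scored segments.

I see little risk of the figure misleading anyone. If I get N3 > N2 > REM, I'll use the exponent as planned, captioned as a descriptive slope over 1–45 Hz.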